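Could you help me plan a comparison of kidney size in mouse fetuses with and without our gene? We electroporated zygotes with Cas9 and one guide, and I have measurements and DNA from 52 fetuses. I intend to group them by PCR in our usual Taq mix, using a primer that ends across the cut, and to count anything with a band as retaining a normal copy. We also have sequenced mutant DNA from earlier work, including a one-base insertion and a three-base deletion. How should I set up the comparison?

Secure the groups first. At the usual 1.5 mM MgCl₂, Taq can extend your primer on small indels, so fetuses with no normal copy could land in your comparison group and hide a size difference. Steps 3 to 5 matter most.

1. Amplify 400–500 bp around the cut under standard conditions. Leave failures unclassified, since they could be bad reactions or large deletions.

2. Use a 20-base inner primer along the protospacer, ending just before the PAM or on its first base, which can reject adjacent insertions better. Place a partner of similar Tm 150–200 bp downstream.

3. Run an annealing gradient in your usual mix on wild type and both sequenced mutants, including Tm +4 °C. Heat can suffice at 16–30 cycles, but labs' results are mixed, so let these controls decide.

4. In parallel, test 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂ in 10 mM Tris pH 8.3, 50 mM KCl and 200 µM dNTPs. Use 0.2–0.5 U Taq and 0.5–1 ng first-round product per 25 µl. Hold carryover and dNTPs constant, as dNTPs bind magnesium. After 1 minute at 95 °C, run 40–45 cycles of 95 °C for 15 seconds, annealing near or above Tm for 10 seconds, and 72 °C for 40 seconds.

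5. Work just above the concentration where wild type vanishes, probably at 0.8–1.0 mM. Require wild-type bands in three repeats with the mutants blank.

6. Dilute wild type into mutant DNA to measure sensitivity. Around 1% may be detectable, so even heavily edited mosaics can score positive.

7. Run every fetus under standard and selective conditions beside wild-type controls. Sequence those with a first-round product but no selective band.

Compare kidneys between confirmed frameshift mutants and fetuses retaining wild type, keeping in-frame mutants separate because they may retain function. Indels outside the five bases before the PAM can still read as normal, and mosaics may be affected, so include unedited fetuses as your baseline.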